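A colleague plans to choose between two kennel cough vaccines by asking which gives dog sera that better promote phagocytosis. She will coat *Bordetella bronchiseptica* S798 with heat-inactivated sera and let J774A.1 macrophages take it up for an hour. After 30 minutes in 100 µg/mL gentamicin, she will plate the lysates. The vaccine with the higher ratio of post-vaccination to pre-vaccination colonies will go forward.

Her ranking rests on a killing step that may be incomplete. Eliminating S798 in half an hour takes something like 1 mg/mL, ten times her dose, though the support for that number is thin. Ordinarily only about 0.01% of the inoculum is recovered from these macrophages. If outside survivors added that much again to every well, a true threefold rise would read as twofold, and uneven background could reverse the ranking.

Before spending the sera, she should put the full inoculum in assay medium without macrophages and treat it for 30 minutes with 0, 0.1, 0.3 and 1 mg/mL. She should then wash it and plate enough to detect far fewer bacteria than the pre-vaccination wells will yield. An effective dose leaves nothing while the drug-free sample grows. This verifies killing of free bacteria only, so cell-bound survivors remain possible.

She should also assay lactate dehydrogenase before lysis, since gentamicin entering injured cells would depress counts. The vaccine choice should wait for data collected at the lowest effective dose, with enzyme release close to that of uninfected wells.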